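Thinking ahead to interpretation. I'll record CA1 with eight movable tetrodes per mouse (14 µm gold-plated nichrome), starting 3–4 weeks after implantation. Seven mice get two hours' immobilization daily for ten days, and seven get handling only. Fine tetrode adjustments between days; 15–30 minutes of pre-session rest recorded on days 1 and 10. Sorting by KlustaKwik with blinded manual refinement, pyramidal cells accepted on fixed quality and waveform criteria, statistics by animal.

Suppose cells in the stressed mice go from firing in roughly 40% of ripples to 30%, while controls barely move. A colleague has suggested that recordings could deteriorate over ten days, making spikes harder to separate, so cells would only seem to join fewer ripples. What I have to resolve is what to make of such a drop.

The telling detail is that the controls barely move. They carry the same tetrodes, implanted for the same time, adjusted and sorted in the same way. Lost spikes could certainly lower apparent participation, especially during ripples, when spikes overlap. But if ten days of electrode ageing were enough to remove a quarter of it, the controls should fall too.

To explain the result, deterioration would therefore have to be largely confined to the stressed mice. Could struggling during immobilization shift the tetrodes? It might change which cells I pick up, but these recordings come from rest before the session, nearly a day after the previous restraint, and the tetrodes can be readjusted between days. The implants have also had 3–4 weeks to settle. Units must pass the same quality criteria on both days, with blinded refinement, so a badly degraded cluster would mostly drop out of the sample. I would need substantial spike loss, in one group only, across several animals, in units that still look well isolated. That is unlikely, and the isolation scores and amplitudes from sorting can be reported to answer my colleague.

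If the change differs between groups in the by-animal analysis, I will read it as real: repeated immobilization reduces the share of resting ripples in which CA1 pyramidal cells fire, from about 40% to 30%, a relative fall of roughly a quarter.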